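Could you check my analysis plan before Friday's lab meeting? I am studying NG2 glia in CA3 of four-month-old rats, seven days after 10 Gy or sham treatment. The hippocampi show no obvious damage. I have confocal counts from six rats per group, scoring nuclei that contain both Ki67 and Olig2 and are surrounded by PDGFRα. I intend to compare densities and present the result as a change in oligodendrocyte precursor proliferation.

Your plan is sound. Extra work would be needed if NG2 were your identifying stain, because dividing microglia can label for it while remaining branched in undamaged tissue. They rise roughly eightfold under your conditions and would have to be excluded with Iba1. You identified cells by PDGFRα with Olig2, which already leaves microglia out. Convert each animal's count to cells per cubic millimeter, compare the six values in each group, and present the difference and its confidence interval on Friday as a change in dividing precursors.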